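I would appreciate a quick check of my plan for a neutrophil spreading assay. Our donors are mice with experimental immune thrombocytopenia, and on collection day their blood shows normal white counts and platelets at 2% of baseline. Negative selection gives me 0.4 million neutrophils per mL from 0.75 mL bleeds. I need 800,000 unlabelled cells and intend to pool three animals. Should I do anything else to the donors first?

Your platelet count, at 2% of baseline, settles this. In ordinary mouse blood, platelets often bind neutrophils and reduce their recovery by negative selection, which is why depleting them before bleeding can help. Your donors have already passed the 90% reduction that such treatment aims for, so a further antibody injection has essentially nothing to offer. Go ahead with your usual isolation, handling the mice gently because they bleed easily. Each should provide 0.4 million times 0.75, or 300,000 cells, so three give about 900,000 and cover your assay.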